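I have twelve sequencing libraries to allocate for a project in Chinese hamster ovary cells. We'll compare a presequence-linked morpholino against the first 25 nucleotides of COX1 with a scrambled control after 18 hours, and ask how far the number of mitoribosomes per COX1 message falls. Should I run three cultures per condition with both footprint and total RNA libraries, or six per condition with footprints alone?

The answer we want is a ratio, and the second design measures only its numerator. It takes the number of messages as fixed because the reagent merely sits on them. Yet translation and RNA turnover are often connected, so interfering with one can move the other.

Fewer COX1 footprints could mean emptier messages, fewer messages or both. If the transcript declines, footprints alone will exaggerate the fall in occupancy, and six replicates will give me a tight interval around the wrong number.

Human cells in culture can lose much of their COX1 mRNA soon after a morpholino blocks it. Impaired translation is a candidate cause, but inhibitor results disagree across laboratories, and transcripts don't all respond alike. For hamster cells, that gives me a reason to look and no figure to correct by.

I'll take three cultures with paired libraries, splitting each lysate before nuclease digestion, and divide the footprint fold change by the total RNA fold change. Beforehand, I'll run qPCR at 4 and 18 hours against nuclear and untargeted mitochondrial references, and verify silencing by labeling new proteins under emetine. If the block is established at four hours and the RNA is depleted by eighteen, I'll move the harvest to four.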